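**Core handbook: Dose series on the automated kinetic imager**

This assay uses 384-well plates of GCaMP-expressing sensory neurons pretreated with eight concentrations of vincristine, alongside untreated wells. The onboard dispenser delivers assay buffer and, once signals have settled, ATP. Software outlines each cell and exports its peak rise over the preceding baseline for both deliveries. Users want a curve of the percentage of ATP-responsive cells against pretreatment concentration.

A quick analysis could show responsiveness falling with dose when it actually rises. If higher doses make cells react to dispensing, their buffer signals push the detection threshold past genuine ATP responses.

1. Before comparing doses, pool untreated buffer values across plates and choose a cap above their noise but beneath clear ATP signals. Hold imaging settings constant so that it stays meaningful.
2. Give each well the threshold min(buffer mean + 3 SD, cap), using all its cells. This tracks local noise while limiting inflation.
3. Plot the percentage of ATP rises above that threshold against dose.
4. Draw a second curve for buffer rises above the cap. It exposes dispensing sensitivity that uncapped thresholds would mask.
5. Recalculate with nearby caps, since support for this rule comes from one culture system. Also recalculate among buffer-negative cells, a selected subset, because dispensing can contribute to apparent ATP responses.
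6. Inspect noisy wells, where capping can admit false positives. Do not use the rule if noise and responses overlap heavily.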